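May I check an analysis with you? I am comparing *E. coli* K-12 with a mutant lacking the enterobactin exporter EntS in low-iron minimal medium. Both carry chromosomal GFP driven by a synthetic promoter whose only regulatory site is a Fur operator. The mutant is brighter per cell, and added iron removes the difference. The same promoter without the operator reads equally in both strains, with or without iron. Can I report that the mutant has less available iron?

Your signal appears when cytoplasmic iron falls, Fur releases its operator, and GFP is transcribed. Reading backward from brightness to iron works provided nothing else accounts for the change.

That condition can fail with natural promoters in export mutants. In *Vibrio cholerae* lacking RND efflux, the stress regulator CpxR drives up *hutA* in LB, and added iron suppresses that response too. Sorting this out takes several Fur targets and a *cpxR* deletion. Your promoter has only a Fur site, though, and the strain difference depends on that site. There is no second input to untangle, so proceed with your analysis.

Subtract autofluorescence, express GFP per cell at a matched growth phase, and divide the mutant's value by the parent's. Give the ratio with a confidence interval from independent cultures. Show the iron-supplemented and operator-free results beside it.

You can report Fur derepression, indicating less available iron in the mutant in this medium. Present the ratio as a change in expression, since fluorescence need not scale linearly with iron concentration.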